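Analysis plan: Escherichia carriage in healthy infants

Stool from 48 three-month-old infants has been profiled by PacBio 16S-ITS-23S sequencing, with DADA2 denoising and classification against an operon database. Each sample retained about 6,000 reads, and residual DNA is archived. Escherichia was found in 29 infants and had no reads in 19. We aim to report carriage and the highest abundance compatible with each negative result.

A hasty report would put all 19 negatives below 0.05%, using 3/N for N reads. The appropriate bound is 3/(N × r), and relative recovery, r, is unknown. A genus at around 10% can go entirely unseen despite being detected in other infants, so we will apply neither this ceiling nor a padded version.

Because findings differ between laboratories, we will check our complete workflow with a mock community containing infant isolates. Success will validate those strains only. We will also classify reads before length filtering and denoising, inspecting unassigned variants and related genera. An empty search will not exclude amplification failure.

The deciding test will be V3–V4 sequencing of the archived DNA, with known positives and extraction blanks. Escherichia/Shigella signal clearly above the blanks will mark a long-read false negative. Otherwise, the ceiling will be that assay's validated detection limit as a share of 16S copies.

Samples that cannot be retested will be reported as "not detected; abundance undetermined," with their read counts. Long-read carriage of 29/48 will be presented as a minimum.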